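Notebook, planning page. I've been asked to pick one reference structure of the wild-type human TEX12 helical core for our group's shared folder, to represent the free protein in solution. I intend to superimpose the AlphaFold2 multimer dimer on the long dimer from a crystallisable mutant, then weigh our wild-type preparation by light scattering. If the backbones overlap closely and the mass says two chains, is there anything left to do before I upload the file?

The word "mutant" is what stops me. My only experimental shape would belong to a sequence that forms an extended tetramer once it is in solution. The wild-type TEX12 core really is dimeric, but it is far stubbier than either model, down to about half the length. A close overlay and a correct mass would let that error straight through.

I'll document the difference between constructs by size-exclusion chromatography with multi-angle light scattering, at about 1 and 10 mg/ml each. The deciding experiment, though, is small-angle X-ray scattering on the wild type, coupled to a size-exclusion column loaded at over 5 mg/ml.

From frames containing essentially one species, I want three things. The first is length, from the largest distance in the pair distribution P(r). The second is the cross-sectional radius Rc, from the linear stretch of ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q is the scattering vector magnitude. My guides are 8–9 Å for two helices and 10–14 Å for four. The third is each candidate's fit over the full curve.

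I'll include folded-back candidates, since hairpins are the best current explanation for this dimer's four-helix girth. The compact model that fits will go in the folder, labelled as a model of overall shape.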